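When you size a long, somatically expanded CAG repeat by PCR and capillary electrophoresis, the local peaks vary somewhat in height and position between replicate reactions. This happens even with 75 ng of DNA, roughly 10,000 genomes, which looks like plenty for a reproducible trace. The usual single PCR per animal hides this variation, so you risk reading a difference between reactions as a difference between animals. Be alert whenever a trace has several overlapping peaks and you plan to report their individual positions or sizes.

The variation occurs in the striatum of R6/1 Huntington's disease mice. It does not erase the overall pattern there: replicates still show regularly spaced peaks, even though the individual peaks shift.

The cause is unknown. One possibility is that far fewer templates amplify than you add, so that each reaction draws a different small sample of repeat lengths. Polymerase slippage in the first cycles may also contribute. Alternatively, the differences could arise during capillary sizing and the fitting of overlapping peaks.

Before building a per-animal peak table, run six to eight independent PCRs from one extract of expanded tissue at your usual input, and size and fit every product the same way. Check whether the same peaks recur, and whether their scatter in position and height is well below the differences you want to report.

If the scatter is too large, the first thing to try is at least three to five independent PCRs for every animal, each with its own capillary run and fit. This remedy and its replicate count are unvalidated starting points. Raise the count to (s/d)² if that is larger, where s is the standard deviation from your check and d is the standard error you need. Match peaks across reactions, and report each peak's mean position and height, their standard deviations, and how many reactions showed it. Flag peaks that appear inconsistently.

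Raising the input to 250 ng is workable and still gives regularly spaced peaks, but it is not known to improve reproducibility.

Other tissues, mouse lines, repeat loci and PCR protocols may or may not vary to the same degree, so run the same check wherever you measure individual peaks in a broad, expanded trace.

If your peaks recur with scatter well below the differences that matter, use single reactions with occasional spot checks. Otherwise, replicate the PCR for every animal, or report only measures pooled across animals, such as a group's mean expansion.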